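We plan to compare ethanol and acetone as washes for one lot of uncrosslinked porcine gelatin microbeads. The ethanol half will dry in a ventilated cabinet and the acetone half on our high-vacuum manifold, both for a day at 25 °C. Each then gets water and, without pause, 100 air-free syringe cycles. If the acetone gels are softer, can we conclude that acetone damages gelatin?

Your groups also lose their solvent by different routes, and are tested moments after rewetting. Drying can govern how fast a solid absorbs liquid, and one early measurement can't distinguish a material that is behind from one that is broken.

The manifold half is likely to be behind, probably because shear is wasted on surfaces that aren't yet wet enough to join. You could therefore get softer gels even if acetone were harmless.

High vacuum alone slows these beads' hydration and gelation, with no warming needed. Put both halves in the cabinet, thinly spread, for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and check that their masses have settled. If the manifold is unavoidable, soak both groups for an hour before mixing, which removes the stiffness penalty from vacuum drying, and then compare the washes.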